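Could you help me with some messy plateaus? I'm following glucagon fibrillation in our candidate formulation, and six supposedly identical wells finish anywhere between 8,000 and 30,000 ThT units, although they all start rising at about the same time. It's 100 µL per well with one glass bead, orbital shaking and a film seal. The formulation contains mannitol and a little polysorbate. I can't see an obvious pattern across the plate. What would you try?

With similar onset times, I'd first suspect fibrils clumping or gelling unevenly in the light path.

1. Inspect the wells, resuspend thoroughly and reread equal aliquots without beads. If they converge, use bottom reading with well scanning or orbital averaging.
2. Check for bubbles, which polysorbate encourages, and for condensation or lost volume. Reverse pipette, spin briefly and reseal firmly.
3. Run wells without beads, since beads can obstruct the reading. Expect a longer lag.
4. If differences persist, spin the samples and measure soluble glucagon by HPLC or A280. Equal depletion suggests polymorphs with different ThT brightness, which glucagon readily forms. Seeding with 1 to 5% sonicated fibrils from one batch should tighten these, but bypasses nucleation.

For ranking formulations, use unseeded lag times and remaining soluble peptide, which are more dependable than plateau heights.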